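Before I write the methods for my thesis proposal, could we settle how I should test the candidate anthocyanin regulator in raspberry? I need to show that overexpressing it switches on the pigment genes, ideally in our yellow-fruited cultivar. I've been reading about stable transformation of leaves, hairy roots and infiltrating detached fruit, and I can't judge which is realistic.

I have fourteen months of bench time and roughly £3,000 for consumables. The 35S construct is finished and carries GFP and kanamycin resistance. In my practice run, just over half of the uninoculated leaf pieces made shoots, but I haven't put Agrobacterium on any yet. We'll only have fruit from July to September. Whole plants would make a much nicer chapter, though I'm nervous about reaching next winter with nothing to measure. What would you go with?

I'd base the chapter on stably transformed leaf callus from your yellow cultivar, which needs neither fruit nor regeneration and should fit your budget.

1. Run a kanamycin kill curve (0 to 50 mg/L), then inoculate about 150 explants each with your construct and a GFP-only control.
2. After two to three months, measure CHS, DFR, ANS and UFGT by RT-qPCR in at least six independent fluorescent calli per construct.
3. Infiltrate detached, unripe fruit in July as supporting evidence, sampling after three to four days.
4. Treat shoots as a bonus, since raspberry regenerates poorly under selection and your practice medium may not suit infected cells. If fluorescent callus won't shoot and time allows, try another auxin at closely spaced doses on newly inoculated explants, though that's a gamble in raspberry.

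If there's no fluorescent callus by month four, switch to hairy roots. Make transcripts your endpoint, because some yellow cultivars, including Anne, have a defective ANS gene and may stay unpigmented even if your regulator works.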